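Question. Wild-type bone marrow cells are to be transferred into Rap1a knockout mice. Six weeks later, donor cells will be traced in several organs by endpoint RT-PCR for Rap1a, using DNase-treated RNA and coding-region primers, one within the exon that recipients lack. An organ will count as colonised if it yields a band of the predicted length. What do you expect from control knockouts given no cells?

Model answer. The design treats a signal of the right size as having only one possible origin. Yet relatives that share both a recognition site and a size are indistinguishable, and the intended target is overcounted. An antibody to a domain common to secreted and full-length amyloid precursor protein has this weakness, since the two run almost together on a blot.

Here the relatives are two Rap1a retrocopies, DNA insertions derived from its spliced mRNA, which the recipients still possess. Their transcripts can bind both primers and give a full-length product. I therefore expect bands in multiple organs without any donor cells, even if no-RT controls are clean. Colonisation would be overestimated.

Before any transfer, I would search the genome for the intronless copies, align them with Rap1a and choose a restriction site found only in the parental amplicon. I would digest every product, checking completion with pure parental product and confirming that untransplanted knockouts give no fragments. Only organs yielding the parental fragments would count as positive.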